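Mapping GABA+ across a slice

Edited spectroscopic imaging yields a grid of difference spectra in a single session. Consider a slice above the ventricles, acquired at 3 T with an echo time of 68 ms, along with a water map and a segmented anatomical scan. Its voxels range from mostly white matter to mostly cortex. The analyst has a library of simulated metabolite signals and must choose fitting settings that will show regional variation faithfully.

A map of fit error is a poor guide to this choice. When the library lacks macromolecules, a loosely constrained GABA line can engulf both their signal and an unrelated one at 3.2 ppm. Little residual remains, yet real contrast may be lost.

For each candidate setting, draw the averaged GABA component over the averaged spectrum. Then rank-correlate water-referenced estimates, uncorrected for tissue, with voxel grey matter fraction. Favour settings that leave 3.2 ppm uncovered and show GABA+ increasing towards cortex, even with larger residuals. This reasoning comes from single-voxel work, so check it in several regions of the slice.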